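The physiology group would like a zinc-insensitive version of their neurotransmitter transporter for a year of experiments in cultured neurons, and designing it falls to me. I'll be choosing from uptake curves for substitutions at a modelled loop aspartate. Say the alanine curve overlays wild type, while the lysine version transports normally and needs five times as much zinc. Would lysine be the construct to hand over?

They need the high-affinity inhibition gone, and a fivefold shift wouldn't even tell me I had hit the site. In the human dopamine transporter in cultured cells, lysine and cysteine cut zinc potency severalfold at a position that tolerates alanine and probably never touches the metal. Transport largely survives, so healthy uptake is no reassurance. I should assume our aspartate could fool me likewise, however steady its simulation.

Since results differ between labs, I'll look for a zinc-bound experimental structure and measure from the aspartate's oxygens to the ion. Around 2–2.5 Å would support contact despite the alanine. Much farther means moving to nearer residues, and without a structure it stays unassigned.

My first try will be alanines at the other candidates. After checking surface expression and basal transport, I'll titrate zinc beside wild type, subtract nonspecific uptake, normalize to no zinc, and fit high-affinity inhibition apart from background.

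I'll hold the lysine construct back and screen for a well-expressed, active mutant that loses the high-affinity component. That is the one to send.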